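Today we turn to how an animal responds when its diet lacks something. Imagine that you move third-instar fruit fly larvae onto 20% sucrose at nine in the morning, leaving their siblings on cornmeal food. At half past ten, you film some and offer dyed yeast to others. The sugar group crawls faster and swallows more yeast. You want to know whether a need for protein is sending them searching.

Most of you would say yes, because the two observations fit so neatly. But that syrup is about 0.6 molar, and it draws water out of larvae. Expect them to drink twice as much as their siblings. You have created two needs, and eating yeast cannot tell you which one moves the animal.

So give back just one thing. Put some of the sugar group on plain water for 15 minutes, leave others on sugar, and film both alongside fed larvae. Keep every rinse quick, or you will have watered them all by accident.

What should happen? The watered larvae slow to about the fed pace. And how much protein have they received? None! That recovery points to water balance. Any leftover difference might be nutritional.

Now give appetite its own test. Supply complete food containing the same 20% sucrose, and yeast intake stays normal. That ties the appetite to missing protein.

We are inferring dehydration from behavior, mind you, and hunger could still contribute. But each behavior you explain needs its own rescue.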